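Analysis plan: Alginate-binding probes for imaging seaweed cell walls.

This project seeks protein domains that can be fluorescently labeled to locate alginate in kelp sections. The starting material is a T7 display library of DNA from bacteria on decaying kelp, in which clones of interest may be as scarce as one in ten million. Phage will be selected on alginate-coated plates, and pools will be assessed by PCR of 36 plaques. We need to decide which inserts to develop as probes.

1. Fix the number of rounds from the starting frequency. This choice largely determines whether anything is found. For clone fraction f, the odds are f/(1−f), and rounds = log(target odds / starting odds) / log(E). E is the net gain per round after amplification, provisionally 10–15. Raising 10⁻⁷ to 10% takes about five or six rounds, and we will allow eight for safety. A standard three-round screen would leave such a clone at one in 3,000 or less, with at best about a 1% chance of appearing among 36 plaques.

2. Test the assumed gain. It has a slender basis and may not hold for alginate. We will seed insertless phage with an established alginate binder at 10⁻³, 10⁻⁵ and 10⁻⁷, score successive rounds by plaque PCR, and revise the schedule accordingly.

3. Run the selection. Roughly 3,000 copies of each clone will enter an overnight incubation at 4°C, with later incubations lasting two hours at 37°C. Wells will receive six Tween-containing washes and three detergent-free washes. The blocker will change between 3% BSA and 5% skim milk after every second round.

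4. Recover the phage. Soluble alginate oligosaccharides will serve as the competitor for one hour at 37°C. We will titer a small portion, propagate the remainder, and store a sample from each round.

5. Identify enriched inserts. Repeated PCR product sizes, verified by sequencing, will count as enrichment, whereas titer alone will not. The detection probability is 1−(1−f)^36, so early samples without repeats are expected and will not justify stopping.

6. Qualify the probes. Purified domains will be tested against alginate and other wall polysaccharides in a multivalent format, since dissociation constants may be micromolar to millimolar. Enrichment does not prove binding, and elution by alginate fragments does not prove specificity.

The final set may be small and dominated by domains from common bacteria. Added rounds will not restore binders that are outcompeted.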